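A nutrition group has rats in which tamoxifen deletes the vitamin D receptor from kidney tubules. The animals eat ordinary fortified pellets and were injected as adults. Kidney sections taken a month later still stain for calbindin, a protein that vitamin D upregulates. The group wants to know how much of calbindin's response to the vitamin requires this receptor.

**1. Does the staining establish a receptor-independent response?**

It does not. The pellets were stimulating calbindin production long before the injections. Expression established beforehand may outlast a receptor by weeks, so even a later collection could understate dependence.

**2. How should the experiment be arranged?**

Rear knockouts and Cre-negative littermates without vitamin D or ultraviolet B light, supporting calcium balance and monitoring health. Once calbindin is low, give both groups tamoxifen. Verify deletion, and only then return the vitamin, leaving some rats of each genotype deprived. Refeeding recovers the control signal and reveals what knockouts can newly induce. For each genotype, subtract deprived from refed staining. Dependence is 1 − (knockout rise / control rise).

**3. What must be checked before trusting that value?**

The approach rests on limited evidence from another gene in mice. First establish in normal rats that withdrawal lowers calbindin and that refeeding returns it to the level of continuously supplemented animals, adjusting either period as needed. The value describes induction, and maintenance of existing expression could have different requirements.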